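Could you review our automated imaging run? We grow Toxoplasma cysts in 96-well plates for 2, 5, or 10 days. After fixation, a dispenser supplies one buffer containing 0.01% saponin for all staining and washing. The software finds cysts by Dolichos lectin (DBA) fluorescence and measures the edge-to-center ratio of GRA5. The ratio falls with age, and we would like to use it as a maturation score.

Reprogram the dispenser before trusting that score. Older cysts are more prone to losing GRA5 in saponin, so extraction alone could lower the ratio. At each age, give some wells 0.01% saponin once for 10 minutes, then switch to flushed lines carrying only detergent-free solutions. Keep neighboring wells on your present program, because the short treatment leaves day-2 walls invisible to DBA. For the same reason, detect cysts using brightfield and a bradyzoite marker. If day-10 edges stay bright only in the briefly treated wells, your score probably reflects extraction.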